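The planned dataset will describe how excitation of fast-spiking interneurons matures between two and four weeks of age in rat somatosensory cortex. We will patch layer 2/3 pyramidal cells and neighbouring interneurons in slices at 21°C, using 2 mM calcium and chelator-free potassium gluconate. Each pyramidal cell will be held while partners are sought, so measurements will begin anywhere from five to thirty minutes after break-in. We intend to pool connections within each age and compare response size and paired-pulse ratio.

A quickly pooled average would confuse recording time with age if the synapses changed while being held and one group took longer to find. That risk applies to layer 5A pyramidal inputs to fast-spiking interneurons in rat somatosensory slices. There, the recorded presynaptic cell's release increases, responses almost double over 20–30 minutes, and the paired-pulse ratio declines.

Our presynaptic cells lie in layer 2/3, whose connections to fast-spiking interneurons generally remain steady under these same conditions. The spread in starting times therefore gives us no reason to restrict the analysis window or add a waiting period.

Once a connection is found, we will collect 50 sweeps of two spikes at 10 Hz, one sweep every eight seconds, applying our routine access resistance criteria. Strength will be the mean first response, including failures. The paired-pulse ratio will be the mean second response divided by the mean first. We will pool all accepted connections by age as intended, and compare the ages with animal included as a random effect.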